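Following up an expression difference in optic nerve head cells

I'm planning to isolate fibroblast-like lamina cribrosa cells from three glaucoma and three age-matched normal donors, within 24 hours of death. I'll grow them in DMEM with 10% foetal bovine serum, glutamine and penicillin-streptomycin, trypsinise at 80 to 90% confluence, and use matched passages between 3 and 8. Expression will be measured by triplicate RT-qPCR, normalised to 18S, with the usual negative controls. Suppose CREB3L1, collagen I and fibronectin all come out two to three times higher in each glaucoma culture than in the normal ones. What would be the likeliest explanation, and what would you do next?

Your tissue starts with astrocytes and microglia as well as lamina cribrosa cells, so I would first ask whether the mixture could explain the difference. Microglia are largely left behind by repeated trypsinisation, and although astrocytes can persist, these conditions favour the fibroblast-like cells. Even if contaminants expressed none of these genes, they would have to supply half to two-thirds of the RNA in every normal culture, and little in the glaucoma cultures. That is unlikely.

During expansion, the original transcripts disappear and serum and stiff plastic activate both groups, so what you measure is a difference that survives culture. At extraction and reverse transcription, 18S may not track messenger RNA perfectly, and a shifted reference would raise all three targets together. However, that needs a consistent bias of roughly 1 to 1.6 cycles between identically handled groups, which is also unlikely.

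The likeliest explanation is a real, persistent profibrotic state in the glaucoma cells, although CREB3L1 need not be its cause. I would confirm the proteins, including cleaved CREB3L1 and secreted collagen, alongside routine alpha-SMA, GFAP and Iba1 staining. Then knock down CREB3L1 against a non-targeting siRNA control and see whether collagen I and fibronectin fall.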